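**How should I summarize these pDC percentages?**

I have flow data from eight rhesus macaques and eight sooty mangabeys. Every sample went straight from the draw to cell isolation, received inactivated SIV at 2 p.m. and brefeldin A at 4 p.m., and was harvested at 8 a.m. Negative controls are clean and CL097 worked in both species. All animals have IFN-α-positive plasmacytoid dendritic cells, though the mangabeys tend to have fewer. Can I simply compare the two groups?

Yes, you can. Mangabey responders get undercounted when secretion is blocked many hours after stimulation, because their short IFN-α burst has largely left the cells by then. Your brefeldin A went in at 2 hours, on promptly processed cells, so that concern does not apply.

Subtract each animal's negative control, plot the individual values, and use an ordinary two-group comparison such as Welch's t-test, with the animal as the unit. Report the difference and its confidence interval as a difference in the percentage of pDCs staining positive under these conditions.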